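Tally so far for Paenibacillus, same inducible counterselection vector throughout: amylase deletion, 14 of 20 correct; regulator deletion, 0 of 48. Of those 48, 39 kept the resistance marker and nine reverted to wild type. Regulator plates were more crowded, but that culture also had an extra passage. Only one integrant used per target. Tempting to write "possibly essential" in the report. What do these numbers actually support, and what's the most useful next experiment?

These numbers don't yet support "possibly essential." They mainly show that counterselection performed badly in the regulator experiment. The 39 resistant colonies presumably never lost the vector, so the informative result is zero deletions among nine resolved clones.

That would be unlikely if both outcomes were equally probable (about 1 in 500), but unequal recombination between arms or a modest growth defect can easily skew the ratio. Zero of nine is compatible with a true deletion frequency of up to about 30%, and the nine may be siblings. The amylase result shows that the vector can work, but says little about this integrant.

My best bet is that a counterselection escape mutant arose early and expanded, which would explain both the crowding and the retained marker. Crowding itself could also weaken selection, and the extra passage could enrich escapers or wild-type revertants. With one integrant per target, you can't separate these effects from the locus.

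Next, repeat with three or four independent regulator integrants, ideally covering crossovers in both arms, and run the amylase integrant alongside. Give them all the same short outgrowth and plate dilutions with and without inducer, aiming for 30 to 100 colonies per plate. Poor killing in one integrant points to a broken cassette, while poor killing in all, including the amylase control, points to the induction conditions. If only the amylase integrant is killed well, the cassette may select poorly at the regulator locus, so check its sequence and, if it is intact, try another cassette variant or counterselectable marker there. Patch for marker loss first, then genotype about 40 to 50 sensitive colonies across the integrants with primers outside the arms. Incubate a few days longer and include the small colonies.

If those are all wild type, repeat with a second copy of the regulator supplied elsewhere. Recovering the deletion only with that copy present would be real evidence of essentiality under these conditions. Failure even then suggests a construct problem or an effect on neighboring genes.

For now, I would write: "No regulator deletion was recovered among nine marker-free clones from one integrant. A further 39 colonies retained the marker, and essentiality remains undetermined."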